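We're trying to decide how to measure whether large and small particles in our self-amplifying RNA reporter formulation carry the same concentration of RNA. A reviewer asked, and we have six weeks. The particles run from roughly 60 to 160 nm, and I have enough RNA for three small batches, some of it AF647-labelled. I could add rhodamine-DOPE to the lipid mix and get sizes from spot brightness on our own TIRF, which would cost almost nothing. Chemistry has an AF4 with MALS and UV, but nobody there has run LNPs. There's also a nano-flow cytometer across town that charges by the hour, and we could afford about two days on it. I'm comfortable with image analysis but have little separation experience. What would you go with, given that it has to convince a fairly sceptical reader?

I'd use the nano-flow cytometer, measuring size by side scatter and RNA by AF647 on each particle. That gives you sizes independent of any dye and reveals empty particles. First confirm that it detects 60 nm LNPs by scatter and has a red laser.

Make three independent batches with the same labelled RNA fraction, ideally undiluted, since small particles may carry only one or two saRNA molecules and unlabelled copies would make them look empty. Spend half a day piloting the first batch by week two, then a day on all three, keeping half a day spare.

Bring buffer, empty LNPs and free labelled RNA, which gives you the brightness of one copy. Run a dilution series to exclude coincidence and an RNase-treated sample to check for external RNA. Correct the silica bead calibration for refractive index and cross-check it by NTA, because a 10% diameter error becomes about 30% in volume.

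Plot mean RNA per volume in size bins, with and without empties. A flat line means equal concentration, though sizing noise alone can produce a slight decline.

TIRF is useful for confirming copy numbers and is your fallback. Expect premixed rhodamine-DOPE to follow volume, probably because its negative charge draws it inside with the RNA during acidic mixing. Equal concentration then gives a constant AF647/rhodamine ratio, and treating the dye as an area label would make large particles look RNA-poor. This needs confirming for your formulation, so check rhodamine against scatter size in the pilot.

AF4 would be attractive with an experienced operator, but method development and UV scattering corrections could consume your six weeks.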